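Can a treatment fail because there is too much of it? Germinated bottle gourd seeds can be soaked in bacteria that deliver a gene-silencing construct. A fairly dilute suspension silences most seedlings, but the denser one customary for leaves silences far fewer, possibly because it stresses them.

Likewise, bacteria are broken open with ultrasound to make extracts that synthesise protein. Double the optimal energy and the extract loses activity, perhaps because interfering debris is released. In both cases, a sound method looks poor when tried only at full force.

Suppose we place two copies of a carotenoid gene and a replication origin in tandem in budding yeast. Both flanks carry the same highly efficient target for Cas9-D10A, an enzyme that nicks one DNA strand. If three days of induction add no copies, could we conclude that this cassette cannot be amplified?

Nicking corresponds to bacterial density or ultrasound energy, and added copies to the useful yield. Only the most forceful setting is being tried, so we might discard a workable cassette. Breaks at both ends may interfere with repair, though that is unproven.

Unlike the seed soak, the remedy here is lopsided. Two strong nicks can fail outright where unequal ones succeed, although the evidence covers few pairs. Keep one target, and replace the other with one giving a third to half its solo expansion rate in the finished construct. Try a weak partner as well, because it can contribute greatly despite doing little alone. Compare copies gained per generation before judging the cassette.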